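A hasty observer, seeing healthy tissue glow under an enzyme-activated probe, concludes that the enzyme is at work there. But quenching is incomplete, and unwashed probe shines even while intact. Counting this light as product exaggerates activity and narrows the contrast with tumours.

Frozen leaves offer a related difficulty. Their two photosystems are measured in different wavelength bands, but emission from photosystem II trails into the band assigned to photosystem I. The stray light rises just as transferred energy would, inflating estimates of transfer. In each case, naming a channel after one source conceals a second.

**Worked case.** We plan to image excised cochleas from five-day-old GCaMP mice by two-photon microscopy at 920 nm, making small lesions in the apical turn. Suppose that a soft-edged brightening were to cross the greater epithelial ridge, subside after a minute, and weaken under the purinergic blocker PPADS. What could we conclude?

The "calcium channel" has likewise been named for only one of its sources. GCaMP corresponds to activated probe or photosystem I, and the epithelium to the overlooked emitter. As in the leaf, a background that changes along with the target survives baseline subtraction. It would exaggerate the amplitude and extent of calcium signalling.

How close the imitation is must be learned from the cochlea itself. Without any indicator, damaged epithelium can brighten for about a minute, and PPADS reduces the response, probably because it arises from ATP-driven cell shrinkage. We could therefore report only a PPADS-sensitive fluorescence increase.

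To say more, we need control tissue, since no spectral correction is established here. Ablate several indicator-negative littermates at matching age, turn, depth, power, gain and lesion size, including the drug test. Locate expressing cells by GFP immunostaining. Calcium is supported if brightening follows their outlines, and both ΔF and its reduction by PPADS clearly exceed those in negative tissue.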